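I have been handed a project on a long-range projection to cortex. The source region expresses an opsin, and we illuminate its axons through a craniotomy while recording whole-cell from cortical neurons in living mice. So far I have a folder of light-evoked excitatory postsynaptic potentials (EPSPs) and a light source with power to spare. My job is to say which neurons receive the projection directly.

The spare light power matters, because brightly lit terminals in vivo can release transmitter even with spikes blocked, presumably through opsin depolarization alone. A relay neuron has to fire. Tetrodotoxin (TTX) by itself should therefore remove only the indirect EPSPs, and copying the slice habit of adding 4-aminopyridine would bring in a needless convulsant.

I will take baselines with 2 ms pulses at around 20 mW in a spot 400 µm across, since dim light could delay direct responses. Then I will cover the surface with 1 mM TTX. I do mean millimolar, as a bath-level dose might spare deep relays, and the minimum effective dose is unknown. When current steps stop producing spikes, I will stimulate again. A remaining EPSP marks a connection, whereas a lost one means only that I detected none.

About 15 cells should let me set a boundary between the two groups' baseline latencies, likely near 5 ms. If they separate well, later cells under that same light need no drug. Otherwise I will keep using TTX.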